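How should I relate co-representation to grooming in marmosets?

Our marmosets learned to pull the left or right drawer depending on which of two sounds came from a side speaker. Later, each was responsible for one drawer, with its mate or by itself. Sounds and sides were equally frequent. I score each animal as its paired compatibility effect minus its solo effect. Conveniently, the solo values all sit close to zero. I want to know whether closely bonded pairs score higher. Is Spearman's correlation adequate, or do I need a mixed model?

Best answer: A mixed model can handle the dependence between mates, but first find out what you are subtracting. Marmosets taught to choose a drawer every time may keep pulling when only one is available. Half those pulls are correct regardless of speaker side, so the solo effect has to be zero. Your score would then be just the paired effect, including any ordinary spatial bias, and its correlation with grooming would not establish anything about co-representation.

For every animal, alone and paired, count how often it pulls for its own sound (H) and for its mate's (F). Since accuracy equals (H + 1 − F)/2, two rates near one pin it at 50%.

If you see that, train go/no-go from a central speaker, paying for correct restraint as well as correct pulls. Begin with one-second waits and extend them after two consecutive 40-trial blocks at 80% correct. Recollect all conditions, check that H still clearly exceeds F, and rebuild your scores.

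They could shrink, because trained animals may show the effect alone. Findings vary between labs, so measure this before bringing in grooming.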